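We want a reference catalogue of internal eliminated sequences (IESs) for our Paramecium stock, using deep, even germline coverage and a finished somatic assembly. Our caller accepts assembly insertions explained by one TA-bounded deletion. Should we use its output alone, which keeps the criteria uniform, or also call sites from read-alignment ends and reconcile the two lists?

Thin coverage is what most people would fear, but yours is deep and even. Uniform criteria have their own cost, because real cases that depart from the template all fail together. Vaccine developers who require detectable particles can likewise discard effective candidates, which possibly assemble only weakly.

Your template misses IESs separated by one or a few retained bases. The pair aligns as a single insertion, no single TA-bounded deletion usually explains it, and your reference would omit both.

Take the second route. Call read-based sites without requiring TA, then test read-only sites and rejected insertions as tandem pairs, allowing even a one-base spacer. Accept two IESs when each is TA-bounded and at least about 26 bp, and their removal restores the somatic sequence exactly. Before finalizing, confirm splits with spanning reads, and amplify and sequence some discordant sites from an independent DNA preparation.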